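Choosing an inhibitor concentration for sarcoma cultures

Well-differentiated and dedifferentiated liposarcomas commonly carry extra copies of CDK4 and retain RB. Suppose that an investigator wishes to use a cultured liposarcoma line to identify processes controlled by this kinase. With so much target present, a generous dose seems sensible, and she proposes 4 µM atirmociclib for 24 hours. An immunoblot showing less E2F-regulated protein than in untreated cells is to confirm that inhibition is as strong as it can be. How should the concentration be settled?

A decrease from the untreated level does not establish that suppression is maximal. In RB-proficient prostate cancer cells, several E2F-regulated proteins are more abundant after a day at 4 µM atirmociclib than at lower doses, perhaps through inhibition of additional CDKs. Whether a given sarcoma line responds likewise must be determined by titration.

Expose triplicate cultures for 24 hours to vehicle, the proposed dose and three or four lower doses. Use part of each culture to measure DNA content, and the remainder to blot phospho-RB, cyclin B1, FOXM1 and TK1. Both are required, as protein recovery is not always accompanied by visible G2/M accumulation. Treat an RB-deficient line alongside, include a more selective CDK4 inhibitor, and assay growth across the same concentrations. Graph the measurements as they stand, allowing for an upturn.

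Three findings count against the high dose: returning bands, a larger G2/M fraction, and slowed growth without RB. If none appears, the investigator keeps 4 µM. If any does, she adopts a lower concentration that combines marker suppression with G1 arrest.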